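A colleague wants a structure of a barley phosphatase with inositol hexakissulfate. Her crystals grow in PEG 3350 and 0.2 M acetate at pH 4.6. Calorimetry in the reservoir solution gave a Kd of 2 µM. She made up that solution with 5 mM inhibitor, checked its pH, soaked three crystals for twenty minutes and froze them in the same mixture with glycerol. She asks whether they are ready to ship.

Ship the crystals and collect data as planned. A soak needs a different pH when a charged analogue binds poorly under growth conditions, which can happen even where the true substrate binds well. Her Kd, however, was measured in the reservoir solution itself, and 5 mM is 2,500 times that value. The estimate [L]/([L] + Kd) puts occupancy above 99%, leaving ample room for some weakening by the lattice. Screening other pH values would add nothing useful. She should make the usual omit map check for the whole ligand before refining it.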